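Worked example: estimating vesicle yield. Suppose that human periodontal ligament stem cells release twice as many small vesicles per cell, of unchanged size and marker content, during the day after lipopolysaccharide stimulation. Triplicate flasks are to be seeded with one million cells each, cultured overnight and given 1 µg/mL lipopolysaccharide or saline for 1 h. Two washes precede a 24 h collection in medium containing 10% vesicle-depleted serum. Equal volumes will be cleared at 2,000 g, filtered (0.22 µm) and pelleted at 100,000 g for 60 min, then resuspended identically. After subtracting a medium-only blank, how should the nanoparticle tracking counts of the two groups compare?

Let's follow one cell through the protocol. It attaches overnight, then meets lipopolysaccharide for an hour, long enough for receptor signalling and new transcription to begin. We wash it twice, briefly disturbing it, and give it fresh medium. Its counterpart in the saline flask gets the same handling. Removing the stimulus does not instantly reverse the response, and our assumed doubling applies to the day after stimulation, which is exactly when we collect.

During that day, the cell sits in 10% depleted serum, so it is fed and may divide. Could stimulation change how many cells are contributing? To erase the doubling, the treated flasks would need to average half as many cells over the collection. These cells generally tolerate 1 µg/mL well, and we start with equal numbers, so a one-hour pulse should shift that average only modestly. Even a 10% difference would give us roughly 1.8 or 2.2. Extensive death, with debris inflating the count, is unlikely for the same reason.

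We might also wonder whether we are counting things the cell never made. Lipopolysaccharide forms aggregates, but two washes leave only a small fraction of the dose, far too little to plausibly rival a day's vesicle output. Residual serum particles are more plentiful, but both groups receive the same amount, and a blank processed the same way subtracts them, at some cost in precision.

Once released, our vesicle may be caught on the filter or fail to pellet. Because size and markers are unchanged, we expect similar fractional losses in both groups, and these cancel in the ratio.

We should therefore see about twice the blank-subtracted particle count in the lipopolysaccharide group, with the same size distribution. Absolute yields will understate release, but the comparison stands.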